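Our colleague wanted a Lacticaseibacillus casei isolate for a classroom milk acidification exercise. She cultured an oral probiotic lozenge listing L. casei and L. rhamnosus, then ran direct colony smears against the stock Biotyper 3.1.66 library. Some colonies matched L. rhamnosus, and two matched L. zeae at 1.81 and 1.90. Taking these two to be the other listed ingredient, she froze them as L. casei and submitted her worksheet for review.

Most people would try the same process of elimination: L. rhamnosus has thirteen reference spectra and was already found, so the remainder must be L. casei. However, recognizing some colonies of a species does not mean the library recognizes them all. In this setup, probiotic isolates matching L. zeae between 1.7 and 2.0 are usually more L. rhamnosus.

She should mark both stocks as unresolved and begin with L. rhamnosus PCR, using primers that discriminate against L. zeae and L. casei. The run needs an L. rhamnosus positive control and negative controls of L. zeae, L. casei and L. paracasei. Support for this rule of thumb is limited, so relabeling requires agreement from an independent assay. A negative result from amplifiable DNA calls for L. casei and L. paracasei assays, with housekeeping gene sequencing if doubt remains.

If both stocks prove to be L. rhamnosus, she can screen pooled growth and the lozenge by PCR before picking more colonies. That screen should include L. paracasei, which is often sold under the name L. casei.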